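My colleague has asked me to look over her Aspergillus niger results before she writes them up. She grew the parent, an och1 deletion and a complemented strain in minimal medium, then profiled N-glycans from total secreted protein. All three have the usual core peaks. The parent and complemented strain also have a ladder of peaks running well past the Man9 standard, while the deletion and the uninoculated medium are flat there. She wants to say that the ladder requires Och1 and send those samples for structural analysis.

She should report the ladder as Och1-dependent and send the samples she already has. I see no reason to regrow anything.

Minimal medium causes trouble when the parent fails to make the product in it. A deletion then has nothing to remove, and matching profiles get mistaken for a gene without a role. Och1 in A. fumigatus behaves that way, with products detectable in Sabouraud broth but not in minimal medium. Had her parent shown only cores, I would have asked for other media and a constitutively expressing control.

Her parent, however, makes the ladder in the very medium she used, so the pathway is plainly running. The peaks vanish with the deletion, come back with the gene and are absent from the blank. That is enough to assign them, and the defined medium gives her a clean background as well.

I'll suggest that she state the growth conditions with the claim. She can describe composition and linkage once the mass spectrometry and mannosidase digests are back, since migration alone establishes neither.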